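A rule fitted to one class of things quietly assigns their properties to whatever you apply it to next. I would like you to see this twice before you start.

In the AMOEBA simulation model, a term describing the charge around hydroxyl groups is routinely reduced by a factor tuned on small alcohols. Give glucose the same treatment and every hydroxyl bonds too weakly to water in dilute solution.

Bacterial geneticists, meanwhile, rank start codons by how much protein they yield from a reporter gene. On another gene the ranking can change, probably because the message folds differently or offers other starts. In each case, the same small part behaves differently in new surroundings. Now to your project.

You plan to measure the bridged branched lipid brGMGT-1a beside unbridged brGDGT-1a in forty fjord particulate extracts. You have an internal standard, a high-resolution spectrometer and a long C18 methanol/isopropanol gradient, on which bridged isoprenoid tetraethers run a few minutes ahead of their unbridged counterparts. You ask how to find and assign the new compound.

The bridge is your hydroxyl or start codon, and its effect on this column was learned on a different skeleton. Trust that experience and you would look minutes too soon, then report the lipid missing. My examples cannot supply the true position, and nobody has established why these families differ.

The working expectation, from a single method, is that brGMGT-1a follows brGDGT-1a, with two maxima about 0.4 and 0.7 minutes behind it. Anchor on m/z 1022.010 and extract 1019.994 within 3 ppm. Search the next minute first, tail included, and then the whole trace. Fragment every candidate, since ready loss of an entire alkyl chain points to the unbridged isomer brGDGT-1b. Finally, run a characterised extract in both normal and reversed phase to check your assignments and fix your own offsets.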